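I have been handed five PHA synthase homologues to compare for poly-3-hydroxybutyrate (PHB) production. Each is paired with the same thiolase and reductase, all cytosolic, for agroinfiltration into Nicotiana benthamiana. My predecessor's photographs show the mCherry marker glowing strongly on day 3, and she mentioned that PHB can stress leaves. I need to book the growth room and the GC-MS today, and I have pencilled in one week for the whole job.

I should infiltrate the same patches again on day 5 with fresh cultures and collect them on day 13. Cytosolic PHB builds slowly, so even good synthases could read as zero while mCherry is brightest. Cutting early to spare the leaves might leave me nothing to compare, so I will record damage instead. Expression fades within about a week, and the second dose is meant to renew it. I don't know how much that dose adds beyond waiting, so I will keep both unless a pilot justifies less. My booking needs two weeks.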